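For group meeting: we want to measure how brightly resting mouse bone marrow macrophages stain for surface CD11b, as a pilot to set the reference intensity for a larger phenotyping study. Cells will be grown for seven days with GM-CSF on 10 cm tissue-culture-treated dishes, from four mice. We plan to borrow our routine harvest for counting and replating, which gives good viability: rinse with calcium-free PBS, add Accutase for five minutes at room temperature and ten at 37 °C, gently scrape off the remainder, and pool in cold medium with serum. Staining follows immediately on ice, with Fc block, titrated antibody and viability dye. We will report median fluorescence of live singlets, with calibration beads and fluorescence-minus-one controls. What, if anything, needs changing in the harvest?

This pilot is meant to yield an intensity, so the harvest has to preserve the amount of stainable CD11b on each cell. If it does, the four mice should give bright, consistent medians. A harvest that shifted CD11b by a similar proportion every time would also give bright, consistent medians, so the question is whether anything in the plan separates the two.

Fc block and titration address nonspecific binding and antibody shortage, while gating removes dead cells and doublets. Scraping and pooling avoid selecting only the most easily detached macrophages. GM-CSF cultures are mixed, but the rinse removes many loosely attached dendritic-like cells, leaving a reasonable adherent population to report.

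The fifteen minutes in Accutase are harder to dismiss. It is gentle on viability, but it detaches cells by proteolysis, and CD11b is an exposed adhesion protein. Whether this antibody's epitope survives that exposure has not been established. Detachment while warm could also move CD11b between internal stores and the surface, so even the direction of any bias is uncertain. Immediate staining on ice would preserve the altered state, with no opportunity for recovery.

Good viability says nothing about either effect. Beads calibrate the instrument, and fluorescence-minus-one controls define background, so neither would reveal lost antigen. Because CD11b is abundant, cells could lose half their signal and still look clearly positive. That would hardly matter for identifying them, but here it would become the reference for the whole study.

I would change the harvest to ice-cold, calcium- and magnesium-free PBS with EDTA, followed by gentle lifting, and use that in the larger study too. Since this may cost some viability and recovery, harvest a parallel dish from each mouse with Accutase in the pilot, comparing live yield and median intensity. Return to the routine method only if the intensities agree closely.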